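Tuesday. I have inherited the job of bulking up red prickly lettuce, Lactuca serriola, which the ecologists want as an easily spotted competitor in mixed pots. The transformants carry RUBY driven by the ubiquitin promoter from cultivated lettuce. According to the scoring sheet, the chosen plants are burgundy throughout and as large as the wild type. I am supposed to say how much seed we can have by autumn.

That color worries me. Cultivated lettuce this red can flourish, shed yellow pollen, and still self only about 0–50 seeds, apparently through male sterility. I don't know whether its wild relative does the same, so I will count filled seed before quoting a yield. Meanwhile, I'll stagger wild-type sowings, wipe their pollen onto the red plants' stigmas from the first flower, and collect tagged heads about two weeks later. Untouched heads will show whether selfing works. If pink is visible enough, I'll suggest rebuilding with the weaker Arabidopsis ubiquitin 10 promoter and pea RBCS terminator.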